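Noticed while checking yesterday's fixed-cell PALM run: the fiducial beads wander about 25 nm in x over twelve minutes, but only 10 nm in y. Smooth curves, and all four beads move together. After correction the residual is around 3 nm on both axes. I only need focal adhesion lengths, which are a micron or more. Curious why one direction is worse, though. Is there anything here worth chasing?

No, there's nothing worth chasing. Smooth movement shared by all four beads is ordinary sample or stage drift, and 25 nm in twelve minutes is small. Your 3 nm residual on both axes shows that the correction worked, and it amounts to 0.3% of a one-micron adhesion.

Unequal drift is normal because stages and holders aren't symmetrical. Thermal expansion, a settling clip or a tugging cable each acts in a particular direction, and x and y are just the components of that movement. I'd only look again if you saw jumps, beads moving independently or residuals approaching your localization precision.

Go ahead and measure the corrected data. Your rule for where an adhesion ends will matter far more than drift, so keep that threshold consistent between cells.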